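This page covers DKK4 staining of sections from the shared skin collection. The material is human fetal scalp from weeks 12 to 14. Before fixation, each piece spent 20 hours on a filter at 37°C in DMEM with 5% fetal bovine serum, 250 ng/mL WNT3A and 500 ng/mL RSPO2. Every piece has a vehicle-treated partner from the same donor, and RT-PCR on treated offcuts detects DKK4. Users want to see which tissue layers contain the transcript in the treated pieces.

Use the standard RNAscope procedure and expect signal. DKK4 is a problem when human fetal skin is fixed without culture, because even its placodes then stain at background, whatever the PCR shows. These pieces received WNT3A and RSPO2, which induce the gene. No additional induction experiment or replacement marker is needed.

1. Cut each treated piece and its partner perpendicular to the surface, at the same thickness. This keeps the layers recognisable and the dot counts comparable.

2. Mount each pair on one slide where possible. Shared reagents and timing keep handling differences from looking like treatment effects.

3. Apply the kit's pretreatment for the fixation used. Too little digestion limits probe access, while too much damages the structure you need to read.

4. Hybridise the human DKK4 probe, with the usual housekeeping and negative control probes on neighbouring sections. These establish RNA quality and background.

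5. Amplify, develop and counterstain according to the kit instructions. Visible nuclei allow dots to be assigned to epidermis or dermis.

6. Set the exposure on a treated section and keep it for the partner. Treated tissue should be clearly brighter, so this order avoids saturation. Weak vehicle signal is normal, since culture alone raises expression slightly.

7. Count dots per cell in each layer, avoiding folds and crushed edges, which can trap reagent. Summarise by donor, because fields from one specimen are not independent replicates.

8. Treat a blank treated section as a technical problem to investigate. If the housekeeping control also failed, review fixation and pretreatment. If it worked, check the DKK4 probe and the activity of the added proteins.

9. Report the distribution as observed, stating the culture conditions in the legend. The images answer where DKK4 is expressed in stimulated skin, and readers need the treatment details to interpret them.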